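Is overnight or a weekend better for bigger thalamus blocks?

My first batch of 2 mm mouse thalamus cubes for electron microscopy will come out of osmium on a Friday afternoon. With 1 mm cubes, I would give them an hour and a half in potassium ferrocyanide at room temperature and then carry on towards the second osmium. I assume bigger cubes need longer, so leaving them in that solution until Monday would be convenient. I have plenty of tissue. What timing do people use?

Overnight is a reasonable candidate, but I would avoid the weekend. Ferrocyanide can wash out the osmium you have just put in, starting with the outermost tissue, and days of it at room temperature risk disintegration. Your usual hour and a half has the opposite drawback, as it can leave cubes this large unevenly stained.

A soak of 17–22 hours, with more osmium to follow, can give strong, uniform contrast in 2 mm brain. Still, experience varies, and damage sometimes appears after about 12 hours. Nobody has established why, so neither a universal limit nor osmium's depth-squared rule will settle your timing. The 48–72 hour baths you may see for whole brains belong to a 4 °C protocol with long rinses.

The easiest route is to copy a validated 2 mm procedure without omitting anything. To adapt your own, spend some of that spare tissue:

1. Bisect an osmicated cube and make sure the stain has reached its middle.
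2. Set up five vials of buffered 2.5% ferrocyanide at room temperature. Sensible stopping points are 1.5, 6, 12, 18 and 24 hours.
3. If X-ray imaging is available, follow one cube, held still in a sealed vial of the solution, at about a frame per minute. Correct for uneven illumination, subtract the liquid's background and chart absorption at each depth over time. Watch its height, as 2% shrinkage all round mimics about 6% more metal.
4. Process all the cubes alike from there, second osmium included.
5. View each cube's outer zone and core in the electron microscope, whatever the X-rays showed. A washed-out margin, pale tissue beside vessels or a flaking surface points to excess time. Low core contrast points to insufficient time.

Pick the earliest stopping point that looks good in both places, and arrange your starting day around it.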